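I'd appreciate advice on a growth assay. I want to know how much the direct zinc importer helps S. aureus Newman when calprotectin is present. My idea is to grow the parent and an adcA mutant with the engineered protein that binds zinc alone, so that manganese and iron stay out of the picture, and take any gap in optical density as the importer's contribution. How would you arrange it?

I would build it around wild-type calprotectin. Leaving manganese and iron available changes the metal environment, and in Newman it changes the outcome. At 480 µg/ml in the usual broth and buffer, the adcA mutant trails its parent with zinc-only protein, yet is not detectably impaired by the native, two-site protein.

Titrate wild-type protein against both strains, express growth as a fraction of each strain's no-protein control, and compare them at every dose. Describe any gap with the engineered protein as a finding about that variant, and take the contribution you're after from the wild-type titration.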